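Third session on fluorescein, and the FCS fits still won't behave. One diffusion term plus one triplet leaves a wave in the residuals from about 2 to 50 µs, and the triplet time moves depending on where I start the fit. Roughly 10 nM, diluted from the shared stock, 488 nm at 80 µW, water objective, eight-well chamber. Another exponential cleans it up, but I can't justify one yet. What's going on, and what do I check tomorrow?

You're probably driving fluorescein too hard, possibly with protonation blinking on top. In a diffraction-limited focus, 80 µW puts much of it into the triplet, and with diffusion taking only tens of microseconds, the processes overlap. I'd check these in order.

1. Run a power series at 5, 10, 20, 40 and 80 µW, measured at the sample. Saturation flattens the detection profile and makes triplet kinetics vary across it, while radicals and bleaching add further decay. If the wave fades at low power, work there, probably at 5 to 10 µW with several minutes of acquisition.

2. Check what you diluted into. Fluorescein's pKa is about 6.4, so it blinks by protonation in water and somewhat even in PBS, often in your time window. Compare it with a dilution in 10 to 50 mM carbonate or borate at pH 9 to 10. If that removes the wave at the same power, keep that buffer.

3. Measure Rhodamine 110 or Alexa Fluor 488 at low power in a neighbouring well. If it shows the wave too, suspect a non-Gaussian focus. Adjust the correction collar and pinhole alignment for maximum counts per molecule, use about one Airy unit, and focus 20 to 50 µm above the glass. Confirm that the chamber has a coverslip bottom.

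4. If you use one detector, test for afterpulsing by correlating steady lamp light at a similar count rate. Any microsecond decay is instrumental, and cross-correlating two detectors removes it.

5. If only fluorescein still misbehaves at low power and high pH, make fresh stock, since the shared one may be contaminated or degraded.

Load all the wells together and start with pH 9 at 10 µW, which may solve it outright. The extra exponential is justified if it varies systematically with power or pH and survives changes in the fit window. If you only need a volume calibration, switch to Rhodamine 110.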